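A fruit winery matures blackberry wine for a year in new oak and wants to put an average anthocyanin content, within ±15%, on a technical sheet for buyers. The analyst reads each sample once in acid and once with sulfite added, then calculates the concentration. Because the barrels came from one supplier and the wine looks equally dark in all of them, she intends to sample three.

A three-barrel average could miss by far more than 15%, because similar color does not guarantee similar calculated anthocyanins.

Let T be total pigment color and P be scaled sulfite-resistant color. The estimate is proportional to A = T − P, so across barrels:

Var(A) = Var(T) + Var(P) − 2Cov(T, P).

Aging moves P toward T. The mean of A therefore falls without its standard deviation having to follow, and their ratio, the coefficient of variation (CV), can climb. In year-old grape wine it can reach 30–50% while color intensity varies by about 3%. Blackberry wine needs its own estimate.

Averaging n barrels gives a 95% margin of d = t × CV/√n, with n − 1 degrees of freedom. Rearranging gives n = (t × CV/d)². If the CV is 40%, three barrels give roughly ±100%, and ±15% takes about 30.

Since n depends on CV squared, investigate the assay first. Split individual barrel samples between the present procedure and HPLC or the pH-differential assay. These can give 3–10% in grape wine, though evidence is sparse and the cause of the gap is unknown. If the analyst confirms 10%, five barrels will do.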